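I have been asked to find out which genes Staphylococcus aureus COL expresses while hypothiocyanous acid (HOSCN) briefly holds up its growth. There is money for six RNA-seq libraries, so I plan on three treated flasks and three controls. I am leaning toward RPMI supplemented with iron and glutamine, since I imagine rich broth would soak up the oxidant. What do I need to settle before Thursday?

The medium comes first, and my instinct is wrong. In supplemented RPMI, even 250 µM HOSCN causes no notable delay, for unknown reasons, so I could end up blaming a good stock. In LB, about 135–250 µM stalls COL for one to two hours before normal growth resumes. That is the pause I need.

I will grow three independent LB cultures to an OD540 of 0.5, split them, and add 176 µM fresh HOSCN or an equal volume of buffer. I will harvest RNA at 30 minutes and sequence once plating confirms that viable counts have not fallen.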